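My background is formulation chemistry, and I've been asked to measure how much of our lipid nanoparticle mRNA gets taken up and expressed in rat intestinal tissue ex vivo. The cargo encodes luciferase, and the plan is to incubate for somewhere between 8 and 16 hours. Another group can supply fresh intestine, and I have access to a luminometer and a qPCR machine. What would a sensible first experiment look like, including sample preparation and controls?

I'd start with an eight hour pilot plus a four hour harvest, because adult intestinal mucosa deteriorates quickly and a negative at 16 hours could simply mean dead tissue.

Collect tissue into cold oxygenated buffer, flush, open lengthwise and gently remove mucus. Ask the suppliers to strip the muscle, then cut 4 mm punches, matching groups for Peyer's patches (lymphoid nodules). Colon survives better if the region is flexible. Culture mucosa upwards on inserts over DMEM/F12 with 10% serum and antibiotics at 37°C, ideally in 95% oxygen and 5% CO2. Apply 0.5 or 2 µg mRNA in about 5 µL, using triplicate punches per readout.

Include these controls:

- Buffer and naked mRNA establish background and the benefit of formulation.
- Tissue dosed at 4°C estimates surface binding.
- HEK293 cells given the same particles confirm potency.
- Punches fixed at the start and end show whether the epithelium survived.

Wash thoroughly at harvest. Small intestine can shed villi in culture, possibly taking transfected cells along, so spin the washes and any fluid on the insert (about 500 × g, five minutes, 4°C). Wash and respin the pellet to remove free particles, then assay it separately from the punch. For expression, homogenise cold in luciferase lysis buffer, spin, assay and normalise to protein. For uptake, homogenise in TRIzol and run RT-qPCR against cargo standards spiked into untreated lysate. Call this tissue-associated mRNA, since it includes stuck particles.

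If you find mRNA but no light in healthy tissue or its pellet, suspect mucus trapping or poor endosomal escape. Cut edges also take up particles, so confirm positives in three rats using tied segments dosed luminally.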